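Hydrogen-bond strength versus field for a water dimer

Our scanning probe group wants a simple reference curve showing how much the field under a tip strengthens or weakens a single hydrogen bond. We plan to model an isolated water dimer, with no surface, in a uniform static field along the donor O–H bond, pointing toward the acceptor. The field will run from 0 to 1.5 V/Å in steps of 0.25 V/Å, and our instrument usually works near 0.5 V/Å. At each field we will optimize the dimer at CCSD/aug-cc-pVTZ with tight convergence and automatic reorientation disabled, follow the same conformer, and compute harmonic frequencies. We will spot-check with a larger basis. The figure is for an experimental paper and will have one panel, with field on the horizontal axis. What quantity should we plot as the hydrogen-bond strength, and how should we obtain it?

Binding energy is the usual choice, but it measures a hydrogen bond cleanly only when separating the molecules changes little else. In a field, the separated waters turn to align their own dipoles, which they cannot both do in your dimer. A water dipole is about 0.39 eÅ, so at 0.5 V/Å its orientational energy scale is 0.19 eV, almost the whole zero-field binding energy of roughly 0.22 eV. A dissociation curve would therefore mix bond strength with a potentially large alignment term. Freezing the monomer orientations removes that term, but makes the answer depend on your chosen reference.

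Should the alignment term be removed at all? Your readers want to know whether the field makes the pair harder to separate, and freed molecules really do turn, so that energy belongs in the answer. A contact force constant would give only the curvature of the well, which need not follow its depth.

I would therefore plot the binding energy against monomers in the same field. At each field, optimize one water molecule at your dimer's level of theory with its dipole aligned, double its energy and subtract the energy of the optimized dimer. Larger values then mean stronger binding. Reusing the monomer energy from zero field would wrongly count each molecule's own stabilization as bonding.

Alignment competes with the extra attraction from polarization, so the net change near 0.5 V/Å could be small and of either sign. Put your larger basis check there. Give the curve in kJ/mol and say in the caption that it includes monomer deformation and reorientation. The donor stretching red shift can go in the text as supporting evidence.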